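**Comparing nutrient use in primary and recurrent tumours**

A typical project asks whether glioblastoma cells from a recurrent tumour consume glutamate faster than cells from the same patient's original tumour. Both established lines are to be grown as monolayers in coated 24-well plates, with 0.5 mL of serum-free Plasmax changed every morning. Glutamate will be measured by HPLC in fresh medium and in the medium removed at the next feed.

A rate calculated from those two samples could be about eightfold too low or worse, and could make different lines appear alike. Monolayers of this type strip the medium of its roughly 100 µM glutamate within about 3 hours. The next morning's sample then records the size of the feed, and the cells have probably had almost no external glutamate for about 21 hours. Experience is not uniform across laboratories, so the procedure begins with a check.

1. Set up both lines at the density, volume and feeding schedule of the planned experiment. Include cell-free wells with the same coating.
2. Assay medium from replicate wells at 0, 1, 3 and 24 hours.
3. Inspect the curves. Where glutamate remains abundant and changes steadily or not at all, retain the original design. Where it plateaus or runs out later, add times that cover the decline. Where it approaches zero within hours, and only with cells, regard each feed as a pulse and continue below.
4. Collect several samples within 3 hours of feeding, such as at 0, 15, 30, 60, 90 and 150 minutes, and measure cell protein. Early sampling is recommended from use at the bench, without a side-by-side test against endpoint rates.
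5. Fit the initial, approximately linear decline, excluding values near the detection limit. Move the samples earlier if the curve bends too soon.
6. Subtract the cell-free rate of loss from the culture's rate of loss, both in µM per hour. Multiply by 0.5 mL and divide by milligrams of protein to obtain net uptake in nmol per hour per mg.

An exhausted sample still gives the total net glutamate used per feed, but any rate derived from it must be reported as a minimum. When either line clears its medium rapidly, use the initial slopes to decide which is faster.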